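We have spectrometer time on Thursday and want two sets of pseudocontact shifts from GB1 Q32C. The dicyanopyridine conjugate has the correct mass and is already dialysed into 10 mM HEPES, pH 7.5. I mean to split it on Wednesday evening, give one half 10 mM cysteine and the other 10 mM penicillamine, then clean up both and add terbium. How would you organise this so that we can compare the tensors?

A rushed comparison could make both tags look useless when neither binding site had formed. In salt-free buffer, 10 mM cysteine is likely to leave the nitriles intact overnight. Salt helps, but dilute aminothiol still tends to stall after one addition, despite the ease of related ligations.

On Wednesday morning, put both portions into 50 mM Tris-HCl with **300 mM NaCl**. Maintain those concentrations while bringing each to 50 µM protein, 10 mM TCEP and **0.5 M of its aminothiol**, with the pH adjusted to 7.5. Give them 30 minutes at 25 °C.

Measure both masses that afternoon. Relative to untagged protein, you need gains of 335 Da with cysteine and 391 Da with penicillamine. Gains of 231 or 259 Da indicate half-built tags, so examine salt and aminothiol levels before suspecting oxidation.

Return only completed samples to HEPES. When quantifying at 280 nm, increase the coefficient by 6850 M⁻¹ cm⁻¹ for the cysteine tag or 5400 for penicillamine. On Thursday, add about 0.6 terbium ions per tag.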